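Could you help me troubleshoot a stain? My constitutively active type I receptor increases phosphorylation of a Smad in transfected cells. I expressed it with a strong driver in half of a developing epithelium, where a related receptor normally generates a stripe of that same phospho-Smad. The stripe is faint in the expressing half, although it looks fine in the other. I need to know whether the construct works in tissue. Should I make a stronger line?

A faint stripe can arise when an abundant receptor occupies a partner that the resident receptor needs. You see the surviving resident signal plus your construct's output, and that sum can be below normal. Your cultures probably had little baseline to lose. A stronger line could deepen the drop, and the intact half already argues against failed staining.

List the components both receptors use, starting with type II receptors. Co-express the likeliest one with your construct, and also express it alone. If only the combination boosts signal, restoring or exceeding the stripe, titration is plausible. It remains unproven, because the partner might boost your construct directly.

Confirm the driver's boundaries with a marker, compare the faint stripe with knockdown of the resident receptor, and search outside the stripe for gain. Next, remove your receptor's preferred Smad protein, with and without the construct. New signal that survives resident receptor knockdown points to direct phosphorylation. Finally, stain mutants lacking your receptor before describing it as a natural inhibitor.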